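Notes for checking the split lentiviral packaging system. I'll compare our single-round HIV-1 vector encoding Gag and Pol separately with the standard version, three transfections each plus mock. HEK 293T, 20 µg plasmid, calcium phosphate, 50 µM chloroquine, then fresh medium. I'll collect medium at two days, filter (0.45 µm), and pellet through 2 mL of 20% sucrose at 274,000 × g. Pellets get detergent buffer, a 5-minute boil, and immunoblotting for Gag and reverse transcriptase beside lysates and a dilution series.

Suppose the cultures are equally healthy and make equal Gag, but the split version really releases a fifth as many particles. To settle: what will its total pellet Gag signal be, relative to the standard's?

Pellet Gag tracks particle release only if most of it is in particles. Aggregates, debris or vesicles carrying Gag could add a background to both samples and compress the difference. To turn a true ratio of 0.2 into 0.5, however, that shared background would have to equal 60% of the standard's particle signal. With equally healthy cultures, a medium change, filtration and a sucrose cushion, this is unlikely. Large debris is removed, soluble protein largely stays above the cushion, and budded particles should dominate. A background of roughly 5% would shift the ratio only to 0.24.

Separating Gag from Pol may also change proteolytic processing, moving signal between p24, intermediates and Pr55. That could distort a comparison of p24 alone, but it should not greatly change the amount of Gag per particle. Summing the capsid-containing bands largely removes the problem, apart from modest differences in transfer and antibody recognition.

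The split version's total pellet Gag should therefore be about one fifth of the standard's, with similar Gag in the lysates and none in the mock. The comparison should use equal fractions of the harvested medium, with the summed bands read within the linear range of the dilution series.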